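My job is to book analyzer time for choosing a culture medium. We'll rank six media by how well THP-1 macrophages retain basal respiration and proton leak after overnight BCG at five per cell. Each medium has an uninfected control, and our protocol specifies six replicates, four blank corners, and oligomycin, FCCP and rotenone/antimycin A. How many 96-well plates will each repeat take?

The count depends on whether a well can supply its own background after being perturbed. If the perturbation changes that background, a ranking of earlier performance partly becomes a ranking of reactions to the test.

With this much infection, FCCP and then the inhibitors can leave consumption above baseline, probably through an oxidative burst. Both endpoints could go negative, and I might reject a good medium merely because its cells react more strongly.

I must therefore budget for matched FCCP-free wells to supply the non-mitochondrial rate. Each of the twelve conditions needs six extra wells, with vehicle replacing FCCP, whose mean final minimum I'll subtract for basal respiration and leak. That makes 144 wells instead of 72. I'll book two plates per repeat, with three media on each, keeping every condition's two arms together.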